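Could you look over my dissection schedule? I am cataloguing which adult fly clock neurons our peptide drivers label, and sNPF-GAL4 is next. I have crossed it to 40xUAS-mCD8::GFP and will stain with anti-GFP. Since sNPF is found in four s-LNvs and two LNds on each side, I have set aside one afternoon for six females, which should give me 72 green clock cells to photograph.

A driver can stay undetectable in neurons that contain its peptide. With sNPF-GAL4, expect about zero labeled s-LNvs or LNds per female hemisphere and under 0.5 of each in males, even with your stained reporter. Your six females could easily yield none.

Spend that afternoon on a pilot of each sex, since these estimates rest on limited evidence for one line. Fix around ZT20, locate the clock cells with Timeless and PDF antibodies, and only then score GFP. Schedule the remaining dissections from that rate, or change drivers if you need dozens of cells.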